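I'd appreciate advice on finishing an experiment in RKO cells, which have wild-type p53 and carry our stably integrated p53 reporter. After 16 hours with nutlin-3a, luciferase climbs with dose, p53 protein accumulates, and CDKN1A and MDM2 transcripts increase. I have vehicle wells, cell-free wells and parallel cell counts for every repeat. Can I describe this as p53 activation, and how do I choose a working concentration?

The standard approach is to confirm a reporter with endogenous transcripts, and its weakness is that chromatin damage can raise both. Intercalators that displace histones, doxorubicin among them, can drive an integrated reporter in cells lacking p53, and at least one induces the native genes as well. Those compounds call for a matched p53-deficient line and a comparator such as bleomycin, which damages DNA without stripping histones.

Your compound is nutlin-3a. It occupies the p53-binding pocket of MDM2 and does not act by intercalation, so that source of confusion is absent. You can describe your result as p53 activation and finish the analysis normally.

1. Remove the cell-free background from each luminescence value and express the remainder per cell. Take the most care here, because nutlin arrests growth and treated wells may contain fewer cells.

2. Within each repeat, divide by the vehicle value to obtain fold induction. Also subtract the vehicle value to show how much output was gained.

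3. Normalize each transcript to reference genes that stay steady under treatment, then express it relative to vehicle. Normalize the p53 band to a loading control.

4. Plot the corrected reporter signal against log concentration, showing the variation between independent repeats. Fit a sigmoidal curve if your series defines both plateaus.

5. Choose the lowest concentration that gives a strong, reproducible response in the reporter and both transcripts without substantial cell death. Confirm it on a fresh plate at the same exposure time.

6. Report the concentration, timing and normalization with your conclusion that MDM2 inhibition activated p53.

Keep the chromatin issue in mind if you later put DNA-binding compounds through this assay. It rests on a small set of human lines, and other groups have not seen it uniformly, so check it then by comparing your cells with and without functional p53. Your nutlin conclusion need not wait for that.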